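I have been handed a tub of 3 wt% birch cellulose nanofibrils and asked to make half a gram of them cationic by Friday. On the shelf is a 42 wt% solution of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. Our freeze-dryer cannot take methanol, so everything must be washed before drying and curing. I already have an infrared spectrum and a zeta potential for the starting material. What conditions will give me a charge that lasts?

My habit would be pH 4, but that relies on the silane still being there when I heat it. With washing first, I could end up curing bare cellulose, however much reagent I add. I need pH 8 and a full day, which probably lets condensation secure the silane in the flask.

I will stir 16.5 g of suspension with 66.5 mL methanol for 30 minutes. Separately, I will add 41.5 mL silane solution to 166.5 mL water, bring it to pH 8 with dilute sodium hydroxide, and give it two hours. Then I will combine them, recheck the pH, and stir unheated for 24 hours. After centrifuging, washing with water and freeze-drying, I will cure for an hour at 110 °C, since no best cure is known.

I cannot assume that all fibrils behave alike, so I will test an ethanol-washed portion. I want a positive zeta potential and alkyl bands near 2850 and 1467 cm⁻¹, though neither proves covalent bonding. I should also book the electron microscope, as I expect some lumps of condensed silane.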